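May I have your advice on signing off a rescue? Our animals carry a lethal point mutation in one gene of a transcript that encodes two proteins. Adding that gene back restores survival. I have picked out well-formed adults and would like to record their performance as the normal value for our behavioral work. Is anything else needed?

That value could set normal too low, and picking well-formed adults could hide the warning signs. The mutation may also deplete the transcript's other protein, which your transgene does not replace. Make the baseline stock with both coding sequences intact and naturally arranged. Score every adult, and compare behavior with background-matched wild type. How often alleles do this is unknown, so blot the partner in replicate controls, mutants and both rescues, normalizing to loading and then to controls. Keep your present stock as the baseline only if the partner is spared.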